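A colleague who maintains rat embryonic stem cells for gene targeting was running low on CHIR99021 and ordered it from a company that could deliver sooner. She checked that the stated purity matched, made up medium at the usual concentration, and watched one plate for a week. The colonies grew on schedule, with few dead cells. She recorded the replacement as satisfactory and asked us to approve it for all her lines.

Approval should wait for chromosome counts. Another supplier's CHIR99021 can double aneuploidy, or worse, within about three passages while the cells look healthy, and matching purity labels do not exclude this. She should keep her working stocks in the original product, divide one karyotyped vial between the two inhibitors, and score about 55 G-banded metaphases from each after at least three passages. She can switch if euploidy meets her injection threshold and the confidence interval for the difference excludes an unacceptable drop. How often suppliers differ is unknown, so her own comparison must decide.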